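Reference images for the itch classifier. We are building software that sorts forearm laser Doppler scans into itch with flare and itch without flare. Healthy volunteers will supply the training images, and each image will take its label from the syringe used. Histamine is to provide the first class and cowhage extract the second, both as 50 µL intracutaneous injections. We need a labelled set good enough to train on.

The cowhage is in a syringe. It is nearly flare-free only on spicules; injected, it flares over roughly ten times the area, probably by reaching deeper mechano-insensitive C-fibres. Both classes would contain flare.

1. Inject β-alanine (8.9 mg/mL) or BAM8-22 (0.04 mg/mL) instead, because both itch without widespread flare.
2. Keep BAM8-22 this dilute, since higher doses need revalidation. Slight local redness does not disqualify it.
3. Pilot against vehicle and histamine before labelling, because the evidence is limited. Review responses exceeding about 1 cm², since individuals vary.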